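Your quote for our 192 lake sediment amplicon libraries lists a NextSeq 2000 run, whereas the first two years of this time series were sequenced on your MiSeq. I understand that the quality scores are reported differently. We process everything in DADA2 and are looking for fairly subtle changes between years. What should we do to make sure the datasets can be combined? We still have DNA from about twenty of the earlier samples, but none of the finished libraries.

I'd remake libraries from all twenty earlier extracts and include them on the NextSeq run. The datasets should combine, but platform is confounded with year, and these repeats let you measure the technical shift.

- Keep the primers, polymerase, cycle number and cleanup unchanged, and confirm that the read length matches. Include blanks, a mock community and duplicate preparations of about five old extracts to estimate preparation noise.
- Learn DADA2 errors separately for each run. NextSeq's binned quality scores can distort the default fit, so use makeBinnedQualErrfun in recent versions, or enforce a monotonic fit, and inspect plotErrors.
- Remove primers and poly-G tails, trim to identical amplicon boundaries, then merge the sequence tables before removing chimeras and assigning taxonomy.
- Compare diversity at equal depth, since deeper sequencing finds more rare variants.

If the old and new versions of each sample differ much less than the years do, combine the data and report that check. If there is a consistent shift, estimate it from the pairs in a model with sample and batch terms, and treat affected taxa cautiously. It will include preparation and DNA storage effects too.

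Keep the new library pool. If the shift rivals your signal, running that same pool on a MiSeq will isolate the platform effect and give you directly comparable data.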